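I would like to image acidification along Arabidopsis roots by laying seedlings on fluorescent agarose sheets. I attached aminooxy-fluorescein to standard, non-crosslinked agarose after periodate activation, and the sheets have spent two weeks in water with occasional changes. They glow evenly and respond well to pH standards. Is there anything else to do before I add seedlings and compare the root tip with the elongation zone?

Yes, purify the polymer first. Two weeks in water can leave plenty of loose fluorescein, which can wander or enter roots and skew your map. Fully dissolve the sheets in DMSO, precipitate with acetone and give the solid an overnight acetone soak before drying and recasting.

Then test the gel itself by photobleaching, since clear wash water cannot rule out slow leakage. Bleached spots should stay dark over about 500 seconds, and in one run of 1–2 hours, while spots in a water-washed offcut brighten again. If the new sheets recover too, repeat the purification.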